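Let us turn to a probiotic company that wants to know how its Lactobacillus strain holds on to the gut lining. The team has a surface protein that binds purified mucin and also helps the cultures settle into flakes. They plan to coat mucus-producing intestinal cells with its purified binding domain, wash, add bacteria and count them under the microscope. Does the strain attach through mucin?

Those flakes should worry you. A domain that sticks to itself may cover mucin yet catch bacteria through their own copies, even without added zinc. Your count stays level, and you wrongly dismiss mucin. So block with a different, non-aggregating adhesin that binds the same mucin site. Alongside it, run buffer, the original domain and a nonbinding relative, with proteins at equal molarity. Score both total bacteria and the fraction in clumps. Specific inhibition by the substitute supports shared ligands. Bridging remains a hypothesis, so test whether the immobilised domain captures only adhesin-bearing bacteria.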